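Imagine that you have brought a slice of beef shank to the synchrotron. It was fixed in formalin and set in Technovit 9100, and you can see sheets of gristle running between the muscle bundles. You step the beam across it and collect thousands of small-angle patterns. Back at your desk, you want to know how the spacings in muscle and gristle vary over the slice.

Which signal would you bet on? The gristle is tougher, and ethanol alone wipes out muscle peaks, but neither fact predicts what embedding does. In this resin, collagen's peaks can disappear while both muscle peaks survive at around 1.4 times their usual q. Your usual windows would miss them. So start two broad equatorial Gaussians near 0.25 and 0.43 nm⁻¹. Fit collagen only if summed meridional profiles reveal its 64–67 nm repeat, and remember that collagen can be present without peaks. The evidence is slim, so scan an unembedded piece too.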